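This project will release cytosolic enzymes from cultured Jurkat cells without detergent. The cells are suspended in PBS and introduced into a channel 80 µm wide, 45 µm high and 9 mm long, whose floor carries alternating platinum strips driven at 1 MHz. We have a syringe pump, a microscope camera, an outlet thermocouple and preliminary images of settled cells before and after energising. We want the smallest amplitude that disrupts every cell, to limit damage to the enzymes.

Survival images from this kind of chip reflect where the cells sit as well as the voltage applied. The field concentrates at strip edges, and in conductive buffer near 1 MHz, negative dielectrophoresis drives cells away from them onto the strip centres. Settled cells can persist there at amplitudes that would destroy cells swept over successive edges. We will therefore determine all thresholds during uninterrupted flow.

1. We will calculate mean speed as u = Q/(width × height) and transit time as length/u. A flow rate Q of 20 µL/hr gives about 1.5 mm/s and 6 seconds.
2. We will pump for at least 10 seconds, until flow is steady, and verify that whole cells leave the unpowered chip.
3. With the pump still running, we will apply our highest amplitude and record the entrance and exit.
4. We will allow several transits before scoring, since cells beside the walls travel slowly.
5. We will call lysis complete when moving cells are present upstream and absent downstream. Cells already stuck to walls will be ignored, and we will inspect the array to exclude trapping.
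6. We will cut the power, confirm that cells reach the exit again, and allow cooling.
7. We will repeat about 1 V lower each time until survivors appear, then run the series at other speeds, expecting faster flow to need more voltage.

The outlet temperature will be logged throughout, because damaging heat can develop within a minute. Runs approaching 50 °C will be rejected, and enzyme stability may require a lower ceiling.

Each threshold will be reported with its speed and channel geometry. The evidence for sheltering is qualitative and comes from red cells, whose voltages may not transfer to Jurkat cells. Cells near the ceiling may also escape the strongest field. We will therefore count intact cells in the effluent before adopting any setting.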